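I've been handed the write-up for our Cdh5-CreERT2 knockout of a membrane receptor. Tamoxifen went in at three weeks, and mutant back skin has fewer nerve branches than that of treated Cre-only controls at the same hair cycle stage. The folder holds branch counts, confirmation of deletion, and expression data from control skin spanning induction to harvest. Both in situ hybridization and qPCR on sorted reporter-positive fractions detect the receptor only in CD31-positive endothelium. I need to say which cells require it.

Could anything besides endothelium have lost this receptor? The driver also recombines in the perineurium around nerve bundles, which expresses VE-cadherin and can influence branching. If those cells made the receptor, I could claim only a requirement in Cdh5-expressing cells until a more selective driver separated the candidates. But our expression data cover the CD31-negative cells too, throughout the experiment, and they don't make it. Recombination there removes nothing they were using. I'll go ahead and write that normal nerve branching requires the receptor in endothelial cells.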